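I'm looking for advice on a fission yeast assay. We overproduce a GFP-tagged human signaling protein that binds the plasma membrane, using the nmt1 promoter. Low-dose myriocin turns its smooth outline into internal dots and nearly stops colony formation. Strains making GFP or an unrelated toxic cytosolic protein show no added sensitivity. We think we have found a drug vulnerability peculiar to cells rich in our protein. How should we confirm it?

Find out first whether loading the plasma membrane with a harmless protein creates the same vulnerability. In budding yeast, interfering with sphingolipid production leaves soluble GFP alone but drives anchored GFP into dots and can make it toxic. The effect can rival that seen with α-synuclein. Both your controls are cytosolic, so neither would reveal it. The evidence comes from imaging and qualitative growth assays in that species, so use this plan to check yours.

Begin by building GFP that ends in the nine C-terminal residues of budding yeast Ras2 or Ste18. These must come last to receive their lipids. Ideally, build both, because they may travel by different routes.

Next, assemble four strains with one backbone and promoter: your protein, anchored GFP, soluble GFP and a mutant of your protein that binds membranes poorly. The cytosolic toxic protein can give up its place.

Validate the anchor without drug. It should reach the cell surface, permit normal growth and accumulate to about your protein's level. If it targets poorly in fission yeast, substitute a native anchor.

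Then expose every strain to vehicle and a myriocin series, starting low and retaining doses at which the soluble GFP strain thrives.

Image once expression is established. Six hours suits galactose induction in budding yeast, but nmt1 needs most of a day after thiamine removal. Measure colony growth at about three days as a separate outcome, since abundant dots can come with little harm.

Finally, calculate growth with myriocin divided by growth with vehicle for each strain. A similar drop for your protein and anchored GFP indicates a broad problem with membrane-targeted proteins, although their mechanisms could differ. Only sensitivity beyond anchored GFP's deserves follow-up as peculiar to your protein. Until you have that comparison, report that any plentiful membrane-targeted protein might sensitize these cells.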